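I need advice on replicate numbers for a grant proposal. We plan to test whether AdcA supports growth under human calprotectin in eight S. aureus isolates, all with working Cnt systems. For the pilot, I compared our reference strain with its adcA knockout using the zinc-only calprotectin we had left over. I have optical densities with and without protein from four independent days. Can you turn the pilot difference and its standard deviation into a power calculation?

Please get a new effect size first, because this pilot may have you planning around a difference that human calprotectin never produces. Your variant leaves manganese and iron unbound, which is thought to make Cnt less effective at supplying zinc. AdcA then looks more important. With both binding sites working, the knockout's disadvantage could shrink to nothing. The evidence is slim, so check directly.

1. Redo the pilot with wild-type protein, ideally in more than one isolate. Keep metals fixed, without extra manganese, and span no to strong parental inhibition.
2. For each day and dose, find R as blanked treated density over blanked untreated density, then D = 1 − R(knockout)/R(parent).
3. Take the between-day standard deviation, s, and choose the smallest worthwhile defect, d. For 80% power at a two-sided 5% level, allow roughly 8(s/d)² + 2 independent runs per comparison, before any multiple-testing adjustment.
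4. If D is near zero, budget for cnt and double mutants to test whether Cnt is compensating.

Do not combine the two pilots, since they describe different metal conditions.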